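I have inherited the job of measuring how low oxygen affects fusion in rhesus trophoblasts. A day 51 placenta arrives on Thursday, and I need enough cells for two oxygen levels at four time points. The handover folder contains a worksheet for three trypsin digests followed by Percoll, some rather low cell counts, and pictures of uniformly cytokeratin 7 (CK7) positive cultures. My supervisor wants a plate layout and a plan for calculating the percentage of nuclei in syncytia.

My fusion index depends on whose nuclei fill the denominator. With only three digests, perhaps half could belong to unidentified cells carrying both CK7 and vimentin. Those pictures cannot exclude that. The plentiful, clean trophoblasts are more likely to emerge in digests four to eight.

I will therefore book time for all eight at 37 °C. The first two get 10 minutes each without movement, in 0.1% and 0.2% trypsin respectively. The other six get 30 minutes each in 0.2% on the shaker. I will quench with serum to 10%, keep the first three apart from the last five, and filter and run both pools on 30%/65% Percoll.

Extra digestion makes me worry about stroma, but little should remain after separation and attachment. Still, the evidence is narrow, so I will co-stain spare collagen wells at 24 hours. I want CK7-positive cells minus double-positives to make up at least 90% of nuclei. If the late pool passes, it will supply both oxygen conditions, and its yield will set my replicate count.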